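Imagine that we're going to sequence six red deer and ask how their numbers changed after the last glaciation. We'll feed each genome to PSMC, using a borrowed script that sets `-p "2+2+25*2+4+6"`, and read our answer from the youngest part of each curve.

That single run could mislead us. Splitting the first time interval, as this script does, can erase a false spike, but in at least one species it also creates spikes, so we should check our deer. Run each genome again with the unsplit `"4+25*2+4+6"` and with `"1+1+1+1+25*2+4+6"`, changing nothing else, and overlay all three. Only the unsplit run reveals whether splitting added something. You may present each deer's least spiky curve, though that isn't proven more accurate. Show the alternatives, and give no biological meaning to peaks that come and go.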